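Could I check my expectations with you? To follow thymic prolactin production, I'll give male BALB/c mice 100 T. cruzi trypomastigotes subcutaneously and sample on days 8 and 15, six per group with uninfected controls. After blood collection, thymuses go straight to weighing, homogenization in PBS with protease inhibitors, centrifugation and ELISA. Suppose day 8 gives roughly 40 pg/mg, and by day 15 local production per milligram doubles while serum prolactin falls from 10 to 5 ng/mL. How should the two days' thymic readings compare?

Let's start with what the ELISA sees, which is extracted prolactin, whether the thymus or the pituitary made it. Could trapped blood supply our 40 pg/mg? Serum at 10 ng/mL holds 10 pg/µL, so we would need 4 µL per milligram, several times the tissue's own volume. Allowing roughly 0.02 to 0.1 µL of serum-equivalent fluid per milligram of tissue, we get only 0.2 to 1 pg. If we mean milligrams of protein, that becomes roughly ten times larger, still a minority.

Now suppose the thymus made none. We would expect a low reading that tended to fall as serum halved, the opposite of the proposed change.

We might also wonder about atrophy, since losing thymocytes can concentrate the producing cells. That matters for output per whole gland, which our weights will help us assess, but the doubling here is already specified per milligram.

So, with similar retention and extraction, we should see about 80 pg/mg on day 15 against 40 on day 8. The falling blood contribution would trim that negligibly per milligram of tissue, or to roughly 65 to 77 per milligram of protein, leaving a clear rise either way.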